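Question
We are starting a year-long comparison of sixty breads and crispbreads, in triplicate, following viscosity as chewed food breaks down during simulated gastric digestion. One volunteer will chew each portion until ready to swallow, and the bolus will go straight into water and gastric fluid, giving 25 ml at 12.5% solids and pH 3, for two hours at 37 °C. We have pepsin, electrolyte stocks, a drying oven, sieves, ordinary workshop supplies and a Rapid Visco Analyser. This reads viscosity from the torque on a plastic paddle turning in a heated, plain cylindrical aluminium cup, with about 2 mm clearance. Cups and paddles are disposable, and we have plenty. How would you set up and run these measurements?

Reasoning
The natural starting point is to put bolus and fluid in a standard cup and stir, so I would first ask whether the torque would then reflect breakdown.

Acid and chloride could attack the aluminium, but two hours at pH 3 and 37 °C is a mild exposure for a cup used once. Salivary amylase will keep working until acid penetrates the bolus, but that belongs to the digestion you are modelling. Chewing will vary, although one volunteer and triplicates deal reasonably with that. Fragments might catch in the 2 mm gap, yet most should soften, and sieving them out would remove the structure you want to follow.

That structure raises a harder problem. Chewed bread is a cohesive lump, and you are dropping it into thin liquid inside a smooth cylinder. Pulling it apart requires something to hold it back while the paddle pushes. With nothing on the wall to grip, it may simply ride around on the paddle, lubricated by gastric fluid. Crumbly crispbreads would probably disperse while doughy breads stayed whole. You could then get repeatable curves that describe a suspension for some products and the drag of an intact lump for others. Homogenising first would erase the breakdown, and much faster stirring could overwhelm the differences. I think this risk is likely enough to design around, though I cannot be certain from the geometry alone.

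I would therefore give the cups shallow baffles. Use a simple jig to press three or four rounded vertical ribs into each wall, projecting about 1 mm inward, so that the paddle clears them and the cup still seats in its heater. Before starting the series, compare ribbed and plain cups using your doughiest bread and coarsest crispbread, stopping some runs early to confirm that the bolus disperses progressively without jamming.

Then fix the geometry and one moderate speed, and run everything at your stated solids, pH and temperature with pepsin. Report the curves as relative apparent viscosity, since the factory calibration will no longer strictly apply.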